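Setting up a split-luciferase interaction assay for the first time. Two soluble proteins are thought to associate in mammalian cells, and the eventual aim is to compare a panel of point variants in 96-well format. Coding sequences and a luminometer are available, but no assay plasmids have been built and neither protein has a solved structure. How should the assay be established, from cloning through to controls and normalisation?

I'd use NanoBiT, whose LgBiT and SmBiT fragments are bright and have little affinity for each other. Without structures, fuse each fragment to both ends of each protein through a flexible linker of about 15 residues, giving eight constructs and eight pairings. Use a weak promoter such as HSV-TK to limit nonspecific association, moving to CMV only if signal is too low.

Seed about 10,000 to 20,000 HEK293T cells per well in white plates and transfect the next day with 50 ng of each plasmid. After 24 hours, change to Opti-MEM, add live-cell furimazine substrate and read at a fixed time, around 10 to 20 minutes later.

Include untransfected cells, a known interacting pair, and each LgBiT fusion with an unrelated SmBiT fusion such as HaloTag. Choose the pairing with the best ratio over that negative control, aiming for at least tenfold, then titrate the DNA down. A known binding-defective mutant is the best specificity control.

Build the variants in that orientation and run triplicate wells on three separate days, avoiding edge wells. Normalise to cotransfected firefly luciferase, read afterwards or in parallel wells, then to wild type on each plate. Blot any weak variants, since poor expression mimics lost binding, and include a small epitope tag at cloning to make that easy. If expression varies widely, NanoBRET's ratiometric readout is a better choice.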